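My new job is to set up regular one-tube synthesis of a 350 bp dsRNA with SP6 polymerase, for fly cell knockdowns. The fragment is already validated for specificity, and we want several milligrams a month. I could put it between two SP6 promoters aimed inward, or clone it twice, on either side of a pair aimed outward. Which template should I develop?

Off-target silencing would normally be the first concern, but both designs encode the same validated fragment.

What separates them is whether the enzymes must pass one another. Two machines copying a single stretch from opposite ends can jam, whereas machines moving apart never meet head-on. In my first option, the SP6 molecules would all be competing for the same 350 bp, so I could be accepting a poor return every month and thinking it normal.

With T7 in vitro, the outward, two-copy arrangement gives three- to sevenfold more, probably because it avoids such interference. For SP6 that is only grounds for suspicion, but it makes the second option my favourite.

I'll clone direct repeats around promoters spaced about 225 bp apart, and test this against an inward-facing PCR template, both as run-offs at 250 fmol per 20 µL. If I'm right, purified full-length yield should be distinctly higher. I'll also try three terminators on each side, followed by DNase and RNase T1. That combination reduces apparent multimers with T7, and I'll adopt it if a native gel shows weaker slow bands with SP6 too.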